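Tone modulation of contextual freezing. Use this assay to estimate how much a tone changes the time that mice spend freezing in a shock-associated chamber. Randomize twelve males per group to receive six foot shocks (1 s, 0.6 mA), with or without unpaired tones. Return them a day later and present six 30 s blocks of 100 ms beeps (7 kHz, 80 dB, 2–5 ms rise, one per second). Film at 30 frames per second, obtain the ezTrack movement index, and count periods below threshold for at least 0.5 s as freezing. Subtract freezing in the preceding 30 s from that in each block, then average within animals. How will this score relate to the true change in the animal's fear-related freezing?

The movement index counts changing pixels, so I first wonder whether a mouse could twitch at each beep and lose freezing time while remaining just as afraid. A rise of 2–5 ms is abrupt enough to favour startle, and fear can potentiate it. On the other hand, 80 dB at 7 kHz is around the lower edge of what startles a mouse, and repetition every second favours habituation.

How much time could I lose? If a twitch lasts roughly two or three frames, it removes up to 0.1 s. The remaining 0.9 s comfortably exceeds the 0.5 s minimum and still counts as freezing. A mouse freezing 60% of the time would lose roughly four to six percentage points if every beep crossed the threshold, and less if only some did, as I expect. To erase whole intervals, movement would have to last over half a second, which is a real interruption of freezing. A minimum bout of one or two seconds would be far more vulnerable.

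I also consider drift, since each block follows its baseline and contextual freezing can wane during a session. Even a decline of 20 points over ten minutes contributes only about one point between adjacent 30 s windows, so the local subtraction handles this well.

I therefore expect the score to track the true change in freezing reasonably closely, with at most a small negative bias from twitches. A substantial drop would mean that the mice really froze less. If the effect is only a few points, I would align the existing movement traces to beep onset and see whether brief spikes account for it. Whether a drop reflects learning about the tone then rests on the comparison between groups, because the mice shocked without tones show what an unfamiliar sound does by itself.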